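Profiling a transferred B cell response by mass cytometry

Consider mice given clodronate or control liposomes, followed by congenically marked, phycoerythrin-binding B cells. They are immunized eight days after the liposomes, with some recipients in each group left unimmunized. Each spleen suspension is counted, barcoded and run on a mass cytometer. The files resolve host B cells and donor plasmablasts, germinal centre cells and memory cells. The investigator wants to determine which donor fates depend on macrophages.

On any instrument, a subset's number per spleen is the size of the B cell pool multiplied by the subset's frequency within it. Clodronate can greatly shrink that pool, and the loss can outlast an eight-day rest. If responders shrink along with it, a halved pool halves every count and mimics a general failure of priming. The remedy is to express each subset relative to the B cells of the same spleen.

1. Establish the overall loss. Count lymphocytes and B cells in an aliquot by flow cytometry with counting beads, and plot the totals by treatment. On both instruments, include CD138-positive, CD19-low cells as B cells so that plasmablasts are retained.

2. From each mouse's mass cytometry file, calculate 100 × donor subset events ÷ total B cell events. This is the principal readout whenever the pool has contracted. Substitute host B cells if donors form a substantial part of the total.

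3. Examine the unimmunized recipients, particularly because transfer followed depletion. Matching donor frequencies across treatments support the calculation. Matching donor numbers despite host loss mean that it would flatter the treated group, so retain counts. If neither matches, divide responding counts by the mean unimmunized donor count for that treatment.

4. Express each fate as a percentage of all donor cells. Uniform loss leaves these shares intact.

5. Compare the logarithms of the normalized values, with experiment as a blocking factor. Display individual mice beside the pool sizes and donor shares.

A fate that declines both after normalization and among donor cells is a candidate for selective macrophage dependence. One that merely follows the pool offers no such evidence. Counts remain suitable for unchanged cellularity or questions about total output.

Support for this approach is limited, and laboratories differ in their findings, so let steps 1 and 3 decide whether it suits your system.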